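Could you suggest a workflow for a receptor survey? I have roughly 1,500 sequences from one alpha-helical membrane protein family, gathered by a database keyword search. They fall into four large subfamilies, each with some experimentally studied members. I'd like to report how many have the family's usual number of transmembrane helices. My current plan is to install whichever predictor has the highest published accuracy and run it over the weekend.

Spend that weekend testing several algorithms on the studied members of each subfamily. Published accuracy describes nonredundant proteins, while your relatives can all trigger the same mistake, costing a tool tens of percentage points. Profiles and a well-known fold offer no guarantee. Labs get conflicting rankings, and the evidence is confined to GPCRs, so let your own test decide.

1. Estimate the canonical fraction from curated records. These may suffice for a descriptive figure, though many are predictions.
2. Before any run, cut transit and signal peptides, marking the new N-terminus non-cytosolic after signal peptide removal.
3. Use each tool's per-protein accuracy, from 0 to 1, as its weight.
4. Add experimental topologies at a weight of about 20, requiring over 40% identity, over 80% of query length and all helices aligned.
5. Constrain a topology hidden Markov model with each label's share of the total weight at each residue.
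6. Review unusual counts, disagreements, and proteins whose mean posterior along the best path falls below about 0.85, recalibrating that threshold locally.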